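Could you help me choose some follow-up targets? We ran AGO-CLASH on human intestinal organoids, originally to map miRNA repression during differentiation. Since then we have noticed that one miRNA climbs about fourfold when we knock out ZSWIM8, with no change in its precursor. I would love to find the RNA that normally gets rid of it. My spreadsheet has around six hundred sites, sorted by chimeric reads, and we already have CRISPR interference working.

Your data should serve, but re-sort the spreadsheet. Well-expressed, easily ligated targets collect reads whether or not they cause decay. Take the reads as evidence of contact, then look for the extensive 3′ pairing that changes AGO's shape.

Pad each peak by about 10 nucleotides upstream and model its duplex. Keep perfect seed matches in UTRs or noncoding transcripts. Drop anything with eight or more straight mismatches after the seed, or without six straight pairs in the miRNA's final 13 positions. Insist on positive vertebrate phyloP at both the seed match and the 3′-paired stretch. Now compute minimum free energy using only the miRNA's 3′ region, and put the most negative on top.

People have had mixed luck with this, so try it on a known pair, such as CYRANO and miR-7, if your libraries contain one.

Knock down your best three expressed candidates, looking for two guides that lift the miRNA but not its passenger. Believe a hit only after deleting the site itself, and compare that deletion with and without ZSWIM8.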